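Factorization is meant to sort single-cell expression data into programs of genes that act together. Analysts commonly discard factors that match no pathway. Yet after a chromatin regulator is perturbed, such a factor can reflect real variability, possibly because different cells switch on different genes. Discard it, and the cells look more alike than they are.

Notice what is general here. The filter demands something that familiar positives possess, so its mistakes all fall on one unfamiliar class.

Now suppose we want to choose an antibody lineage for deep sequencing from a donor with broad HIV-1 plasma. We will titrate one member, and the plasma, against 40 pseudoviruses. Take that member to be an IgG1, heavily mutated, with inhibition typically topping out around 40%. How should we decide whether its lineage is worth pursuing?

This candidate also lacks a customary credential, and any filter requiring it will reject real activity. The credential is an IC50, and the curves that stop at 40% are our discarded factors. Score them as resistant, and we would conclude that some other lineage explains the plasma. The resemblance is only in the filtering, though. Our signal is weak, so we need controls that separate it from assay noise.

An antibody with low plateaus can still carry the specificity behind plasma breadth. Fit each curve with a free top. If several settle near or below 50%, call sensitivity and potency at absolute IC20 for every virus. That is a working threshold from limited evidence, so verify that an irrelevant antibody never crosses it and that weak antibodies remain narrow. Then pursue the lineage if the sensitive viruses overlap the plasma's and low IC20 goes with high ID50.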